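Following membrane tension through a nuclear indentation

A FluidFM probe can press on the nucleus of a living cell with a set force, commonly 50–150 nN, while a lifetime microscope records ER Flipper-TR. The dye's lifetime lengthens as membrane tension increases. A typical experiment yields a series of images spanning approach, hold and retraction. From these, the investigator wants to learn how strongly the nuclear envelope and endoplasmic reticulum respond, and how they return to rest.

The most consequential choice is tip shape. Although retraction seems to remove the load, a pyramid leaving a deep indentation appears to deliver a second stress. Lifetimes at the envelope, ER and contact site then exceed their indentation values, which delayed recovery alone cannot explain. After a sharpened cylinder leaves, they hold steady or decline a little.

For recovery or drug experiments, therefore, select a cylinder, such as one with a 1 µm aperture and a 50° bevel. It concentrates tension at the contact site, spares more of the ER, and can reveal effects of actin disruption that a pyramid conceals. Where pyramids are required, include cylinders of similar stiffness. Do not judge the two equivalent from the envelope signal during indentation, which looks much the same for both.

Begin with a range of forces at an approach speed of 1 µm/s. Cylinders puncture at roughly 10–50 nN, sometimes with a dip in envelope lifetime. Pyramids puncture at roughly 50–100 nN and may give no dip. Regard 150 nN as penetrating.

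Next, standardize the hold duration and retraction speed. Collect images of 18–40 seconds at baseline, throughout the hold, directly after withdrawal and about five minutes afterward. Analyze the three regions individually by two-exponential reconvolution, fixing the short component within each image and retaining the long one. Each cell then supplies two quantities per region:

Loading response = indented lifetime − baseline lifetime.

Withdrawal response = first lifetime after retraction − last lifetime in contact.

A positive withdrawal response must not be modeled as passive relaxation. Call it probable added stress only if it exceeds drift in untouched cells and creep in cells indented for the same total time. Lifetime reflects lipid packing and does not establish a mechanical cause by itself.

Support for this pattern is limited, and it may not extend to shallow indentation, spherical probes or every cell type. Establish its size and duration in a pilot.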